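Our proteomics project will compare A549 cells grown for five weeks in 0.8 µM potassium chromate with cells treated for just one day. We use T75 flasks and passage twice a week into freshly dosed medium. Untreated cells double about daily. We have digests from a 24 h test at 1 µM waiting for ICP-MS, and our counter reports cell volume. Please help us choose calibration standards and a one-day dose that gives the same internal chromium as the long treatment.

Most people would begin by balancing constant uptake against daily division, which predicts a plateau at twice the 24 h level and suggests an acute dose of 1.6 µM. That could overshoot about sixfold. Repeatedly passaged A549 cells can instead hold around a third of their one-day level, even when freshly dosed and growing poorly. The reason is unsettled. Higher density and dilution between feeds may contribute, while depletion and adaptation remain untested. Work from a measured chronic value as follows.

1. Grow a pilot at 0.8 µM for two weeks, sampling each week to see whether the level is steady. Standardise harvest density, medium volume and hours since the last dose, and include untreated flasks.
2. Plan for chronic cells to contain 60–100 times the medium concentration, or about 50–80 µM. One-day cells may contain about 260 times their medium concentration. Centre your standards on the digest equivalent of 70 µM and cover roughly 15–400 µM. To convert, multiply by total cell volume and divide by digest volume.
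3. Obtain each intracellular concentration by dividing chromium amount by the product of cell number and mean cell volume. Subtract the untreated concentration.
4. Calculate the candidate dose as 1 µM × chronic burden / acute test burden. Expect something around 0.2–0.3 µM.
5. Treat cells for 24 h with 0.1, 0.2, 0.3, 0.5 and 1 µM, harvesting at the pilot's density. Read the final dose from that curve, since proportionality at low doses is uncertain and equal density may reduce the gap.
6. Verify both burdens in sister flasks at the proteomics harvest. Sample also one day after a feed and just before the next to catch peaks, and analyse spent medium for depletion.

These planning ratios have not been widely confirmed. Repeat the pilot if you change the cell line or feeding schedule.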